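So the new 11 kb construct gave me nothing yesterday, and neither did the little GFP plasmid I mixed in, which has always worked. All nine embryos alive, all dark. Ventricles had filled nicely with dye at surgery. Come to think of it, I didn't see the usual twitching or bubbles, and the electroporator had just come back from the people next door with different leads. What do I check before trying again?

Check the leads first, because almost certainly no current reached the embryos. Missing twitches and bubbles, plus a dark GFP control after good injections, point to an open circuit or changed settings. Your 11 kb construct hasn't had a fair test yet.

- Dip the paddles in PBS a few millimeters apart and fire your usual program. You should see bubbles, especially at the negative paddle. Check the delivered current if the unit displays it.
- If nothing happens, disconnect the leads and test continuity from each plug to its paddle with a multimeter, flexing the cable as you go. Check that the plugs seat fully, and get your original leads back if possible.
- Read through the settings, including units. At E14.5, five 50 ms pulses of about 35 V, one second apart, are typical.
- If those pass, trigger from the front panel to exclude the footswitch, then borrow working electrodes. If there is still no output, the unit needs servicing.

Confirm polarity too, since swapped leads would send DNA to the wrong side. The paddle that bubbles less is the positive one and goes over your target.

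Once you have bubbles, repeat with the construct at 1 to 2 µg/µl plus GFP, giving a few embryos GFP alone as a control. In cortex, a small plasmid can label deeper neurons that a large one misses, so stain for your construct or use a similarly sized reporter before counting green cells as carrying both.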